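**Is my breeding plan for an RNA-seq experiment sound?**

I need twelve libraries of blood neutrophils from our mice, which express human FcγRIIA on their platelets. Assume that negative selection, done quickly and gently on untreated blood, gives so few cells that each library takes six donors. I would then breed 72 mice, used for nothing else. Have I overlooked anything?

Your arithmetic treats six donors per library as fixed. With mice like yours, platelet depletion before collection can increase neutrophils per mL two- to threefold. That rests on little evidence, and it could reflect either fewer platelet-bound neutrophils being discarded or more neutrophils circulating.

Before breeding, count Ly6G-positive cells going into and coming out of one isolation, and see what share are CD41-positive. If you lose many cells but start with few aggregates, fix the kit or handling.

If aggregates are plentiful, run a small comparison of anti-GPIbα against isotype antibody. A reasonable first attempt is about 2 µg/g intravenously, between several hours and a day before the bleed. Verify by CD41 that platelets drop by over 90%, and monitor for shock, thrombosis and bleeding.

Compare yield per mL, activation and pilot expression profiles. The profiles matter because a treatment that leaves other assays alone could still alter transcripts. If you gain cells and the other two are unchanged, deplete donors for all twelve libraries and breed fewer mice, leaving a margin for variable yields.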